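When you express an NRC-dependent sensor NLR from another species in Nicotiana benthamiana to find the effectors it recognizes, the sensor can kill the leaf tissue without any effector. Two closely related Solanum americanum resistance alleles, Rpi-amr5 and Rpc2, do this when agroinfiltrated. In the usual wild-type assay, every spot would then look positive, and you might discard a real resistance gene.

These two sensors cause death because they activate the plant's own NRC helpers. The death disappears in nrc2/3/4 knockout plants and returns when N. benthamiana NRC2 is added back. With S. americanum NRC2 instead, the tissue stays healthy until a recognized effector is supplied. A mismatch between sensor and helper is probably responsible, although the donor NRC2 may simply be less sensitive or less abundant. Changing the promoter may not help, since both sensors still kill under the SaNRC4a promoter, which is intended to give more moderate expression than 35S.

First infiltrate the sensor alone, beside an empty vector, into wild-type and nrc2/3/4 leaves at several Agrobacterium densities. Death only in wild type implicates the resident helpers. Death in both means that replacing these three helpers will not cure it. If death fades at low density, a lower dose may suffice, provided effector responses survive.

For Rpi-amr5 and Rpc2, co-deliver the sensor, 35S-driven S. americanum NRC2 and one effector into nrc2/3/4 leaves at an OD600 of 0.2, and score at three days. Expect no visible background and clear effector-dependent death. Include sensor plus helper without effector, and retest hits with an unrelated sensor and the same helper. Don't assume that this detects every effector. Also co-express sensor and candidate effector in the susceptible S. americanum accession SP2271 (OD600 0.5, five days), where Rpc2 responds to PcE99, the effector linked to its Phytophthora capsici resistance.

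For another sensor, try the donor's NRC2 first, but check that it stays quiet with your sensor and supports a known sensor and effector pair. Donor origin is no guarantee, as Rpi-amr5 also kills without an effector when paired with S. americanum NRC3. Even related sensors differ in which helpers they can use, so a helper can pass both checks yet not work with yours.

The ordinary wild-type assay is still right for sensors that are quiet and functional there, such as the related Rpi-amr1e. Receptors that do not signal through NRCs gain nothing from replacement.

If a transferred sensor kills on its own, test it in the knockout before discarding it. If the death disappears, assay effectors there with a quiet, functional helper, and treat negative results as inconclusive.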